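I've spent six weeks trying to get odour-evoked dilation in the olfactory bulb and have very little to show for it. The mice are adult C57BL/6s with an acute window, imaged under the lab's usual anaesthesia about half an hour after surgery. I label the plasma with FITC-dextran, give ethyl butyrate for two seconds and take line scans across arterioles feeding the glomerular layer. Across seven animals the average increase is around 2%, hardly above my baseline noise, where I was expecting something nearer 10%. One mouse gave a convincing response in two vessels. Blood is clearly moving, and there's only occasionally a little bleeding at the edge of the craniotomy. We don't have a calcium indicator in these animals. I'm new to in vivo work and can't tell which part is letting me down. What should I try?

My best bet is the anaesthesia, especially if your lab uses isoflurane. At surgical levels it dilates arterioles, leaving little room for a response. Check what you're giving, and whether your one responder was lighter or imaged later.

These are the causes I'd consider, likeliest first:

- The mouse is too deep. With vet approval, lower isoflurane to about 1% after surgery, or try ketamine/xylazine (about 100/10 mg/kg IP, topped up with ketamine). Hold 37°C, supplement oxygen and monitor breathing, since shallow breaths also deliver less odour.
- The bulb hasn't recovered. Wait 60 to 90 minutes, keep the dura intact, and drill in short bursts with saline cooling.
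- You're missing the activated glomeruli. Find them first with intrinsic imaging under red light, which needs no indicator, then scan their feeding arterioles.
- Odour isn't arriving. Use fresh ethyl butyrate, check the nostrils are clear, and test the outlet with a photoionisation detector if you can borrow one.

On the next mouse, give 5% CO2 for a minute or two. Little dilation points to anaesthesia or surgical damage, while a clear response points to odour delivery or location. Then try a stronger, five-second odour, averaging ten trials a minute apart and measuring width at half maximum.

If your lab's recipe includes chlorprothixene, try a mouse without it. It can suppress dilation in cortex, though this varies between labs and may not apply to the bulb.

If responses stay small, move to chronic windows with two weeks' recovery, which also lets you image awake.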